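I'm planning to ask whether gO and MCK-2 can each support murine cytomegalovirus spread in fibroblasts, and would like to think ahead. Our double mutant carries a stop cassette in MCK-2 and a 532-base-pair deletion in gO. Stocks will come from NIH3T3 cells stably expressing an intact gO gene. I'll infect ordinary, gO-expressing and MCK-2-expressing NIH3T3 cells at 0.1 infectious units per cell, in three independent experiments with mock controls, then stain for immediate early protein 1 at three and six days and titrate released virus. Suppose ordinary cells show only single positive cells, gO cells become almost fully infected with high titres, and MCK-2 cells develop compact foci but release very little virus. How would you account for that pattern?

All three cultures receive the same gO-complemented particles, so initial entry should be comparable. Progeny then carry whatever the infected cell supplies. Single positive cells in ordinary NIH3T3 show that the borrowed gO permits entry but no continuing spread.

Recombination with the cellular gO gene could have repaired the deletion during stock production. However, enough revertants to explain the foci would also spread in ordinary cells, where none are seen.

The titration is a less even comparison, because the released particles differ in their entry complexes. A fibroblast assay could undercount particles carrying only MCK-2, so low titre need not mean few particles. That does not overturn the interpretation, since compact foci independently show that little released virus infects distant fibroblasts. Measuring nuclease-protected genomes in the supernatant would separate poor release from poor infectivity. Titration should use single-round IE1 staining or gO-expressing cells, because complemented particles cannot form plaques on ordinary cells.

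The pattern is best explained by either protein supporting spread, through different routes. The gH/gL/gO complex yields efficiently infectious cell-free virus and culture-wide infection, whereas MCK-2, presumably with gH/gL, supports mainly local, cell-associated spread. With neither, infection stops at the first cell.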